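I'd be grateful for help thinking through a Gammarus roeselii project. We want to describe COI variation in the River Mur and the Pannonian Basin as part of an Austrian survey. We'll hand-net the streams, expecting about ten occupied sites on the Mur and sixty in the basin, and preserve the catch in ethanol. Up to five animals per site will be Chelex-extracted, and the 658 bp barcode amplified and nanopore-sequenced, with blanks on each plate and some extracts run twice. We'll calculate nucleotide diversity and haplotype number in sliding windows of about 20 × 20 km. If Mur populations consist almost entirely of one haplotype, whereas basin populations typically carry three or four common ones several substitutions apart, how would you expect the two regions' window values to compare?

I first wonder whether the Mur could look poor simply because it supplies at most 50 animals against 300. Haplotype counts rise with sampling, but the comparison is per window, and five animals from a basin site should already reveal two or three haplotypes. Nucleotide diversity is nearly unbiased by sample size, and missed rare Mur haplotypes would barely move it. Site-rich windows could exaggerate the count gap, but wouldn't create it.

Could handling invent or erase variants? Netting is blind to haplotype. Ethanol diluted by body water allows degradation, and Chelex leaves some inhibitors, but both mainly cause failed PCRs. Primers could amplify gut contents or nuclear copies, while nanopore reads add errors and occasional barcode crossover. Consensus calling, translation checks, blanks and repeats should leave only sporadic mistakes, far short of several substitutions in many animals.

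I'd therefore expect clearly lower values on the Mur: usually one haplotype per window, occasionally two, with nucleotide diversity near zero. Basin windows should typically show three or four, more where sites differ, with diversity of roughly 0.003–0.005, assuming three to five substitutions between haplotypes. I'd report each window's sample size beside its count.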